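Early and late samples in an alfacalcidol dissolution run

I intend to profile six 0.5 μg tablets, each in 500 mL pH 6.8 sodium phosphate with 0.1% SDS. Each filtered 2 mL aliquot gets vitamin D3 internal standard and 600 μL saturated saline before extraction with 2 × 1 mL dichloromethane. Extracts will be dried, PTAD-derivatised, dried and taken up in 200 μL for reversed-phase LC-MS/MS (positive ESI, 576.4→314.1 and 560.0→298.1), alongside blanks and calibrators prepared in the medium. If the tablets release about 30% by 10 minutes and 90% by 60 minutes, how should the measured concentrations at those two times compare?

Complete release of 0.5 μg into 500 mL gives 1.0 ng/mL, so 30% and 90% release correspond to 0.30 and 0.90 ng/mL. The 2 mL aliquots contain 0.6 and 1.8 ng, giving nominal concentrations of 3 and 9 ng/mL, as alfacalcidol equivalents, in the final 200 μL. These are workable levels for LC-MS/MS of a PTAD adduct, and the surfactant should readily keep so little drug in solution.

Some SDS could carry through the extraction and suppress the electrospray signal. To distort the comparison, however, its effect would have to differ between early samples, late samples and calibrators. All contain the same 0.1% SDS and receive the same saline and extraction, so they share essentially the same suppression and recovery. The vitamin D3 internal standard further corrects for variation in handling. A common proportional loss lowers the peak areas without changing the concentrations read from the calibration curve.

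Sampling itself has little effect. Each withdrawal removes only 0.4% of the vessel volume, so the usual cumulative correction will be about 1–2% at most over a handful of time points.

The 60-minute samples should therefore read about three times the 10-minute samples, at approximately 0.90 versus 0.30 ng/mL in the dissolution medium, with ordinary tablet-to-tablet and analytical scatter.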